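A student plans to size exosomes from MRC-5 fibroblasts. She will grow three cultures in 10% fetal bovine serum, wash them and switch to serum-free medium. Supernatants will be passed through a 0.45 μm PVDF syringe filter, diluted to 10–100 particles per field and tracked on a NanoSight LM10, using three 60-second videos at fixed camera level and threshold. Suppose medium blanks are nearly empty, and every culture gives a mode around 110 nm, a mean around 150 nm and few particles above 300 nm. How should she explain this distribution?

I first wonder whether the filter made this distribution. A 110 nm vesicle is a quarter of the nominal pore width, so gentle filtration should neither sieve nor rupture it. Adsorption could lower the count, but it would have to be strongly size-selective to move the peak much. The upper tail is more vulnerable, since retention rises as particles approach 450 nm. Scarcity above 300 nm therefore describes the filtrate and says little about larger vesicles the cells released.

What about the small end? Scattering falls roughly with the sixth power of diameter, so a 70 nm vesicle is about 15 times dimmer than a 110 nm one, and a 50 nm vesicle about 100 times dimmer. Vesicles have low refractive contrast, and tracking typically loses them somewhere around 60–90 nm. That cuts well into the exosome range of roughly 30–150 nm. Even a population whose numbers kept rising towards 50 nm could show a peak near 110 nm, and fixed settings would reproduce it in every culture.

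Could these be serum particles? Fresh medium blanks don't test carryover, but two washes each leaving roughly 2% of the liquid would dilute free serum about 2,500-fold. Starting from perhaps 10¹⁰ particles per mL, that leaves a few million, against roughly 10⁸–10⁹ per mL being tracked. Some adherent material may come off later, but the cells are the likelier main source.

I would explain the result as a typical right-skewed distribution consistent with small extracellular vesicles, with larger vesicles and perhaps a few aggregates pulling the mean above the mode. Filter damage isn't needed to explain it. She should report 110 nm as the hydrodynamic mode of detectable particles in the filtrate, noting that the smallest are undercounted and that size alone cannot distinguish exosomes from vesicles budded from the cell surface.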